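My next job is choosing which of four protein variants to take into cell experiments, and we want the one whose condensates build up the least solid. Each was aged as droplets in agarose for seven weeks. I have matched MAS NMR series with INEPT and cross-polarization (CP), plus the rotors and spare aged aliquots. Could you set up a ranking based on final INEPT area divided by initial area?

Base the ranking on CP, because your ratio could favor a variant that has made plenty of solid. In aging droplets, INEPT can grow and sharpen even after CP stops increasing, probably through quicker tumbling of the remaining liquid protein.

1. Compare early CP slopes and final CP areas per amount of protein, under matched settings. Do not subtract the first spectrum as a blank, since solid can develop within hours.
2. Graph INEPT areas and widths separately, permitting a dip and recovery.
3. Measure proton and carbon transverse relaxation in each rotor. Divide the current INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays, to compare mobile populations per amount of protein.
4. Examine the spare aliquots for surviving droplets, and run supernatant gels to detect cleavage or dissolution.
5. Treat gaps near 10% as ties, and repeat the leading candidates.

Experience with this effect is mixed across labs, so check each variant for narrowing. Choose one with low CP, intact protein and persistent droplets.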